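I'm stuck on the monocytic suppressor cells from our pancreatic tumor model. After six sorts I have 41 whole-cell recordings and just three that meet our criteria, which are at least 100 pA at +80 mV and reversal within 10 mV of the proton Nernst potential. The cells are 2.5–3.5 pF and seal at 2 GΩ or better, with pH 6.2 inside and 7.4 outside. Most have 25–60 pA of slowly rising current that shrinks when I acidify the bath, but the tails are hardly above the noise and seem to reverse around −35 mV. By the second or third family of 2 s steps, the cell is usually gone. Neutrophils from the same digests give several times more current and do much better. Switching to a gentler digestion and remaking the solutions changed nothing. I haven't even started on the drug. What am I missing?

Most likely these cells have a small, real proton current, and your criteria are rejecting it. Your 25 to 60 pA is roughly 10 to 20 pA/pF, and slow activation that shrinks in acid bath fits Hv1. It amounts to only about 0.3 nS, however, while a 2 GΩ seal contributes 0.5 nS. Similar amounts of proton conductance reversing at −70 mV and leak reversing at zero would give about the −35 mV you see. Neutrophils have enough current to outweigh the leak.

For the next sort, I'd keep your solutions and change the following.

- Replace the families with ramps, which reach strongly activating voltages only briefly and should be better tolerated. Hold at −80 mV and ramp from −60 to +150 mV over 2 s every 10 to 15 s.
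- Fit a line to each sweep between −60 and −30 mV, checking that this stretch is linear and below threshold, and subtract it throughout. Read the current near +145 mV, averaging two or three sweeps.
- Aim for 10 GΩ seals with fire-polished, coated pipettes, and keep the bath shallow to reduce noise.
- Drop both cutoffs and fix new criteria from pilot noise and drift: stable leak, access and baseline, current well above subtraction error, and reversible shrinkage with a higher threshold in acid bath (pH 6.4, 6.2 and 5.7, then back). Report pA/pF.
- Apply drug or time-matched vehicle at pH 7.4, one concentration per cell, and report the fraction remaining. Finish with 200 µM ClGBI, an Hv1 inhibitor that washes out slowly, or 100 µM zinc in EGTA-free bath.

Slowed or shifted gating can resemble block on ramps, so use steps and tails in neutrophils as an indirect check on selectivity, mechanism and whether the drug changes internal pH. If their reversal error grows with pulse length, suspect proton depletion and improve access and buffering. If it stays fixed, check leak, the junction potential and whether reversal follows bath pH.

For more signal, try pH 5.5 inside with 100 mM MES, starting the ramp and leak fit about 30 mV more negative. Should the cells still die, try perforated patch with an ammonium gradient. Alternatively, test the drug on zinc-sensitive pH recovery in acid-loaded cells in sodium-free, high-potassium solution.

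Reanalyze all 41 recordings as current density, too. The three that passed are probably your highest expressers, and the rest may describe the population better.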